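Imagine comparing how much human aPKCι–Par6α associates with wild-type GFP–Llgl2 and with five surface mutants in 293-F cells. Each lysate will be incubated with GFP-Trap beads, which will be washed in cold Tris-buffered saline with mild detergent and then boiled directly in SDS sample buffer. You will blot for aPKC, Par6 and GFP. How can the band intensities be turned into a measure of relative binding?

Start from what produces each band. The GFP signal G is proportional to the Llgl2 captured. Within the linear range of the blot, the aPKC signal is A = c × G × f × s, where c is a detection constant, f is the fraction of Llgl2 carrying kinase at capture, and s is the fraction of that kinase surviving later handling.

The term s would fall sharply if washed beads were incubated with ATP, which alone releases most aPKC–Par6 within minutes. That is why assays of regulator-driven release first load the complex with Mg-ADP. Here the beads pass from saline directly into SDS. There is no ATP incubation, so s reflects only ordinary washing losses, and ADP loading has nothing to correct.

Dividing by G removes differences in bait recovery, and dividing by wild type on the same blot cancels c. Relative binding is therefore (A/G for the mutant) ÷ (A/G for wild type), which measures association that survives washing. Subtract the background from a GFP-only control, keep the washes identical, repeat the calculation for Par6, and run the pulldown as planned.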